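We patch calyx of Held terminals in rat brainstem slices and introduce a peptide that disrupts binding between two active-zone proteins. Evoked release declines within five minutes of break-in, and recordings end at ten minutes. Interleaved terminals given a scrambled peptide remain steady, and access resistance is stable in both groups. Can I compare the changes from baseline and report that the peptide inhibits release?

Yes. Extra expression checks matter when an active-zone gene is silenced for days, because its partners' mRNA and protein can fall too, sometimes almost as far as with direct targeting. Those partners then need measuring before the phenotype is assigned. Your recordings finish within ten minutes, so that slow adjustment is very unlikely to contribute. Divide each terminal's final response by its initial response, compare the active and scrambled groups while accounting for terminals from the same animal, and report the inhibition with its confidence interval.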